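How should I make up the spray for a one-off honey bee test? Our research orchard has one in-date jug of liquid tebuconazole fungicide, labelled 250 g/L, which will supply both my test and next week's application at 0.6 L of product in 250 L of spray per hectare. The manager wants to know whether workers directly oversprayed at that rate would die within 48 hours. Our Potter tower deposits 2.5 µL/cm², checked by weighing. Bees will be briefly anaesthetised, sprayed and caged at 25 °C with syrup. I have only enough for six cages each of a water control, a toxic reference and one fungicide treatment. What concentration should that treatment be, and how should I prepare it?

The orchard will put 0.6 L of product into 250 L of spray, which is 2.4 mL per litre, or 0.6 g of tebuconazole per litre. Your tower's 2.5 µL/cm² scales to exactly 250 L per hectare. Ordinary tank strength therefore reproduces both the field concentration and the field deposit, 1.5 µg of tebuconazole per square centimetre.

If a well-run test at that strength nevertheless misled the manager, the likeliest cause would be a difference between what your bees received and what went through the orchard sprayer. The jug might not hold exactly 250 g/L, for instance. But the same jug supplies both, so any discrepancy carries into both equally, and an assay would not change the decision. You will also be testing the same solvents and surfactants, which may matter as much as the active ingredient.

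Droplets may bead on the bees' hairs, but adding a wetter would create an exposure the orchard is not planning. Tebuconazole can make some insecticides more toxic, but you describe no tank mix. Anaesthesia and caging could cause deaths, which your water control should reveal, while the toxic reference shows whether the test can detect poisoning. Nor would I raise the concentration for a safety margin, because deaths in your only treatment would then leave the actual question unanswered.

So use 2.4 mL of product per litre. Shake the jug thoroughly first, since settling could make your sample differ from the rest. Pipette 1.20 mL into about 400 mL of the water used to fill the orchard sprayer, make up to 500 mL, and use that same water for the control. Prepare it on the day and remix before each tower load. I am confident this is the right treatment for judging whether direct overspray at the planned rate kills workers within 48 hours.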